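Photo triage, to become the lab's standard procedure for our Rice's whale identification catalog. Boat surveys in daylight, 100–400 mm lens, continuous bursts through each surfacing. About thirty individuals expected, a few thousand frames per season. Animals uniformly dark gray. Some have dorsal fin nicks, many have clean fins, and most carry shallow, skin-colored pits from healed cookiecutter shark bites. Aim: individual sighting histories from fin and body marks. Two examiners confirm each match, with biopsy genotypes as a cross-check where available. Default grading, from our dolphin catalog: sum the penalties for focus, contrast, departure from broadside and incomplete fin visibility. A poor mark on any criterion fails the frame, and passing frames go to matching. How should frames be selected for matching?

Let's start with what will actually tell these whales apart. A nicked fin is recognized by its outline, so a sharp, broadside, fully visible fin against a contrasting background is ideal, and the dolphin rules should work there. But many of your animals have clean fins, and their identities will rest largely on the healed bites.

Those pits are the same color as the surrounding skin, so they show up through shading or distorted reflections. That depends on the angles between sun, skin and camera. An evenly lit broadside frame could score perfectly while showing an apparently smooth flank, and a crisp silhouette would show no skin detail at all. Meanwhile, a somewhat oblique frame with grazing light, or one taken before the fin clears the water, might show the pattern clearly and still fail.

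Would the bursts rescue you? They probably capture useful angles as the back rolls through, but the filter could then discard those very frames. Two examiners can't match what they never receive, and genotypes only expose errors among biopsied animals. So I'd expect clean-finned whales to be missed or entered twice more often than nicked ones, and with about thirty individuals, a few duplicates matter.

Simply relaxing everything would let in blur and invite false matches, so focus has to remain a requirement. Glints and water streaks can also imitate pits, although a real pit stays at the same place on the body as the animal moves. And a few thousand frames per season is few enough to review burst by burst.

So I'd select separately for fin and body within each surfacing. Keep the dolphin grading for fin outlines, and also pass the sharp frames that best show skin relief on each side photographed, even if they fail on overall contrast, angle or fin visibility. Confirm pits in neighboring frames before using them in a match, and record a flatly lit flank as unreadable rather than unmarked.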